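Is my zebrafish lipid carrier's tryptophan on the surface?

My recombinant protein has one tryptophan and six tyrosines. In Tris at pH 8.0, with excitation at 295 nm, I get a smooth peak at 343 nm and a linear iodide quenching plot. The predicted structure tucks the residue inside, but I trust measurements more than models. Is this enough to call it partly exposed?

**Best answer:** Not yet, because you haven't shown that the light comes from tryptophan. A folded protein can lower a tyrosine's pKa to 7-8, and the resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm. Mixed with a buried tryptophan, it could give both your smooth peak and your straight line.

The deciding experiment is to mutate the tryptophan to phenylalanine and record that protein at the same concentration, pH and instrument settings. If it is essentially dark, your interpretation is reasonable.

If it glows, follow its absorbance at 295 nm across a pH series, with free tyrosine alongside. A rise around pH 8 points to tyrosinate, provided you exclude unfolding, contaminants and changes in bound ligands. Don't rely on subtracting the mutant's spectrum, since the mutation may alter the background.

Instead, grow a tryptophan auxotroph, wash it, starve it for about 30 minutes, and add 7-azatryptophan before inducing. Repeat your quenching with excitation at 310 nm and detection near 380 nm. Verify that unlabelled protein shows no band and that labelled protein still binds lipid normally.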